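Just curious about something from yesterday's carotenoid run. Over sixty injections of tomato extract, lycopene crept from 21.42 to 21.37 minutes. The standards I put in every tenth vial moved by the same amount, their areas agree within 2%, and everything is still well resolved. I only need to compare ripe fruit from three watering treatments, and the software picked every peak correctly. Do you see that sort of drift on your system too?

I don't run a system myself, but that much drift is entirely normal. A shift of 0.05 minutes is three seconds, or about 0.2% of the retention time, which is very good over sixty injections. A slight change in column temperature or mobile phase composition would easily account for it.

Your standards moved with the samples, so the peak assignment holds, and areas agreeing within 2% show that the response was steady through the run. With everything resolved and picked correctly, there is nothing to correct or rerun.

Go ahead and compare the three watering treatments using the areas as they stand, and keep the same method for the next batch.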